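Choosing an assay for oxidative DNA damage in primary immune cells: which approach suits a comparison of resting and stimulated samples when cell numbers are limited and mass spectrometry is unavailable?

I'd use the Fpg-modified alkaline comet assay. It needs only a few thousand cells per gel, and subtracting the buffer-only signal from the Fpg signal separates oxidised purines from existing strand breaks. That matters because replication in stimulated cells increases comet tails by itself.

Allow about 20,000 to 50,000 cells per condition for duplicate gels with and without enzyme. Embed in 0.7% low-melting agarose, lyse for at least an hour, and digest with titrated Fpg for 30 minutes at 37°C. Unwind for 20 to 40 minutes, then run cold at about 1 V/cm for 20 to 30 minutes. Score percentage tail DNA blind in 100 comets per sample, treating each donor or mouse as the replicate.

Include potassium bromate-treated cells as the positive control, since peroxide mostly gives direct breaks. Keep samples cold and dimly lit, check viability, and run resting and stimulated cells together. An early harvest, around 4 to 6 hours, lets you look before replication starts.

Use hOGG1 instead if specificity for 8-oxoguanine matters most, because Fpg also detects abasic sites and some alkylation damage. Anti-8-oxo-dG imaging is useful when you must identify subsets in a mixture, but needs RNase treatment and is only supporting evidence. Long-amplicon qPCR suits mitochondrial DNA, although it isn't oxidation specific. I'd skip 8-oxo-dG ELISAs, which have poor specificity.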